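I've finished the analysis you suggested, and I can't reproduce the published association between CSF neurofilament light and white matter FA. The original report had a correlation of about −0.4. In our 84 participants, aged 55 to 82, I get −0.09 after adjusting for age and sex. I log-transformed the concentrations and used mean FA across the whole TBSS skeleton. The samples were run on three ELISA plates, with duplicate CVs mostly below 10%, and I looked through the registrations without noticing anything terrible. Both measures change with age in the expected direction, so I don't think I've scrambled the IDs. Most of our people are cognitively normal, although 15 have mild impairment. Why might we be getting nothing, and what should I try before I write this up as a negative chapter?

My best bet is that the association really is weaker in a mostly healthy cohort once age is removed. Your 95% interval is roughly −0.30 to +0.13, so your data argue against −0.4 in this population but are compatible with a modest effect. Nothing you describe suggests a broken analysis.

First, check that you are estimating the same thing as the paper. NfL rises and FA falls with age, so an unadjusted correlation can be much larger than an adjusted one. Including dementia patients or substantial vascular disease would also strengthen it, and a value taken from significant voxels will be inflated. Calculate your raw correlation, then match their covariates and regions. If you get around −0.3 before adjusting, age explains much of the discrepancy. Plot the residuals with the 15 impaired participants marked, although that group is too small for a reliable estimate of its own.

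Next, whole-skeleton FA may dilute a regional effect, and FA behaves ambiguously where fibers cross. Try the paper's tracts, or choose two or three beforehand, such as the callosum and cingulum, and examine MD too. One voxelwise analysis using randomise with TFCE and 5,000 permutations is reasonable, labeled as exploratory.

Then check for measurement noise. Good duplicates don't exclude shifts between plates, so compare the QCs and add plate as a covariate. If one plate stands out, rerun about ten samples from each together. Check head motion and the interval between puncture and scan, and use Spearman correlation to see whether a few extreme NfL values matter. White matter hyperintensity volume, if you have FLAIR, is a useful comparison because it usually tracks both measures.

If those checks change little, stop and write it up, keeping your original analysis as primary and reporting the rest as sensitivity analyses. You had over 95% power for a correlation of 0.4, whereas detecting 0.2 takes about 200 people. That makes this an informative chapter about how far the published finding generalizes.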